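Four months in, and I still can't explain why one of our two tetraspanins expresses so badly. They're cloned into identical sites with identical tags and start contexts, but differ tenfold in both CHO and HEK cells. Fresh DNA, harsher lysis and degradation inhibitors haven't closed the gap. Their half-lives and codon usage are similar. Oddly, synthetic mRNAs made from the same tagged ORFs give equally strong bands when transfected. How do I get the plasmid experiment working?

I would move both ORFs, with tags and start contexts unchanged, into a vector with a different 5′ UTR, ideally the one from your synthetic mRNAs. A shared vector can limit one coding sequence far more than its relative. Your mRNAs show that both proteins can accumulate, but they bypass both the plasmid's UTRs and the nucleus, so either could be responsible.

Blot all four constructs side by side, using two preparations each and a lysate dilution series. If the gap closes, use the new vector.

If it persists, take DNase-treated RNA 24 hours after transfecting each plasmid, and run UTR-to-UTR RT-PCR plus qPCR at both ends of the ORF. Include no-RT controls, because leftover plasmid mimics an intact transcript.

1. Cryptic splicing gives shorter products. Sequence them and silently mutate the sites used. Check the tag and linker too, since they can supply an acceptor, and retest because neighbouring sites can take over.
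2. Premature polyadenylation gives more 5′ than 3′ signal. Locate the site by 3′ RACE and recode the signal just upstream.
3. Poor transcription or export gives intact RNA that is scarce or, on fractionation, mostly nuclear. An intron-containing vector such as pCI or pCAGGS often helps, as can a WPRE.

As a fallback, have the weak ORF resynthesized with predicted splice sites and polyadenylation signals removed, then express it behind a 5′ intron.

Meanwhile, use the mRNAs for short experiments, or dilute the stronger plasmid about tenfold with empty vector and confirm matching levels by blot.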